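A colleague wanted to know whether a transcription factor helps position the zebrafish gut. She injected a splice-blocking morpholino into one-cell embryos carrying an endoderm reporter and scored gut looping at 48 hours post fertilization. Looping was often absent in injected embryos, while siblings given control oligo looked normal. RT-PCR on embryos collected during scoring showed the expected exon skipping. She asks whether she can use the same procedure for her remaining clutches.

**Review.** She can. Delivery becomes a concern when a gut experiment takes place at about 6–8 days, by which time oligo injected into the egg has largely worn off. For mid-intestinal targets at that age, bathing larvae in 20 µM morpholino from 24 hours before a challenge until its end can give partial knockdown, because specialized enterocytes take up swallowed fluid.

Her endpoint is at 48 hours. Injected morpholinos are ordinarily still active then, and her RT-PCR confirms altered splicing at the time of scoring. These embryos also lack the open, functioning gut on which uptake from the water depends. Injection is the appropriate route.

She should continue injecting at the one-cell stage, use the lowest effective dose, and score coded embryos against controls matched for developmental stage, since general delay can resemble failed looping. The usual specificity checks still apply. A second, nonoverlapping oligo should reproduce the defect, and rescue or comparison with a mutant would strengthen the conclusion.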